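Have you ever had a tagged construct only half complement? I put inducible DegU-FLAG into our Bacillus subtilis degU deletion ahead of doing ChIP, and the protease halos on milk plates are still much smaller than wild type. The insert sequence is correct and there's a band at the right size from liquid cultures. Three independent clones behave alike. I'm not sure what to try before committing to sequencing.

Partial complementation is common, and my first suspects are DegU dose and the tag. Protease production needs high levels of phosphorylated DegU, so halos expose modest defects. The quickest discriminator is untagged degU in the same vector and locus, spotted beside your tagged strain, wild type and deletion across an inducer series (0, 0.01, 0.1 and 1 mM if IPTG).

1. If more inducer restores halos, expression was limiting. Native degU boosts its own transcription, and a band from broth says little about levels on agar. Blot plate-grown cells, ideally with anti-DegU to compare against wild type.
2. If only untagged DegU rescues, FLAG is interfering. The DNA-binding domain is C-terminal, so try a flexible linker of 5 to 10 residues or move the tag to the other end.
3. If neither rescues, check that the deletion left the upstream kinase gene degS intact and expressed, and that your wild type is the true parent, since protease output varies greatly between backgrounds.

Before sequencing, run ChIP-qPCR on the aprE and flgB promoters plus a negative region, harvesting around early stationary phase for aprE. I'd proceed with near-normal halos and clear enrichment, since a weakened fusion may recover only the strongest sites. Otherwise, tag the native locus or use anti-DegU on wild type.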